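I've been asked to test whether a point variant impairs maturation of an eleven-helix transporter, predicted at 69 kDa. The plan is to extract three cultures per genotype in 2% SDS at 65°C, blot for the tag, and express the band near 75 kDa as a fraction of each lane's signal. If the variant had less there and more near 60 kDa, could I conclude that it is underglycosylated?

Unequal loading would be the first objection, but a fraction taken within each lane cancels it. What bothers me is the rough treatment between the cell and the measurement. Conditions strong enough to do their job can act on other parts of a molecule, and the result gets read as biology. I remember that when a peptide is fused to 14-3-3 for crystallography, the linker can bind in its place and be mistaken for it, probably because the kinase used in preparation phosphorylates both.

My indiscriminate step is hot SDS, acting on eleven greasy helices. Even 65°C can push most of such a protein into a distinct aggregate only about 25% above the monomer, while the glycosylated monomer runs short of prediction. That would fit 75 and 60 kDa uncomfortably well. I could report a maturation defect for a variant that simply aggregates less in the tube.

I'll therefore prepare both genotypes both ways before assigning bands. For the gentle set, I'll extract membranes overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, clarify, and denature overnight in reducing SDS buffer at room temperature. If signal moves from the upper band to the lower, the upper is probably aggregate. Only afterwards will I compare glycosylation, using Endo H and PNGase F on gentle extracts denatured at 37°C, with mock digests.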